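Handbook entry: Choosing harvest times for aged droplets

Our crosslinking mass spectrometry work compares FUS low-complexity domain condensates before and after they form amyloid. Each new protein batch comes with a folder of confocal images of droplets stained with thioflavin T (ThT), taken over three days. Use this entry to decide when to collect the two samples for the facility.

1. Choose harvests from whole-sample fluorescence, because droplets can remain round and equally bright while amyloid accumulates.
2. Read ThT in a sealed plate every 15 minutes from mixing, subtracting a dye blank to remove background.
3. Find the half-time, when the signal is midway between its fresh and plateau values, since this dates conversion for your batch.
4. Collect one sample before the rise and another at the plateau, so they bracket the change.
5. Confirm new, unbranched fibrils in the later sample by electron microscopy, because fluorescence alone cannot establish them.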